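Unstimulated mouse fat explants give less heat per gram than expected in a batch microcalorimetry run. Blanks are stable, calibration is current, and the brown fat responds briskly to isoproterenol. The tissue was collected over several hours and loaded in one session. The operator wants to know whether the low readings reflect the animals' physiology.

**Likely cause:** Find out whether the pieces waited on ice. Chilling reduces basal heat in brown and inguinal fat. BIOPS does not protect brown fat, which may give only half its normal baseline after transfer to DMEM and equilibration.

**Misleading sign:** A brisk agonist response does not exclude this fault. Brown fat retains its stimulated output after chilling, so a twofold response can look closer to threefold.

**Remedy:** Repeat with new tissue and omit the cooling. From excision until loading, keep explants at 37 °C in prewarmed high-glucose DMEM plus HEPES, stabilized glutamine and 1% bovine serum albumin. Allow no more than six hours, and spread experimental groups evenly through the dissection order.

**Confirmation:** Load early samples alongside comparable, newly harvested ones. Within each depot, subtract blanks and calculate the held-to-fresh ratio of basal heat per gram. Expect a value near one, but inspect its confidence interval, because existing evidence cannot exclude small losses.

**Scope:** Gonadal fat is more variable. Room temperature, longer waits and human tissue each need their own validation.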